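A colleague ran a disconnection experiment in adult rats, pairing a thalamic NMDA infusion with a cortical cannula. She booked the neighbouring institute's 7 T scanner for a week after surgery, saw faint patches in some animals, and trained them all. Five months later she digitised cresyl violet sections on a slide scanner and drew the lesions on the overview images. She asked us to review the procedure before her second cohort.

Change the scan time and the stain. At 7 T, the T2-bright region is already clear and at its largest one hour after NMDA, while vehicle leaves almost nothing. By a week it has faded, so her scans could not reliably identify failures.

She should acquire T2-weighted images at one hour and multiply the summed bright areas by slice spacing. Small or absent signal means probable failure. The bright volume averages about five times the final lesion, and varies too much to convert.

Digitising the slides does not fix the histology. Cresyl violet also stains glia, so tracing at overview magnification captures about half the neuronal loss, and less after months. She should stain every fourth 40 µm section for NeuN from a random start, outline the neuron-free zone including gliosis, and multiply the summed area by 0.16 mm.

The evidence is limited to midline thalamus, and other labs report mixed results. She should compare both stains on adjacent sections, and check initial scans, including vehicle controls, against histology before fixing an exclusion cutoff.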